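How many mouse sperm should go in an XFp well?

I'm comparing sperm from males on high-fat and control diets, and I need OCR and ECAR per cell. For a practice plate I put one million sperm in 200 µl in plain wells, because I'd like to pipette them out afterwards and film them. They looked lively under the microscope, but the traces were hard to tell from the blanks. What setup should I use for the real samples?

Go up to about eight million per well and keep the plain plastic. The XFp only senses the 2 µl trapped under its probe, so you were measuring around 10,000 swimmers. The higher load gives you 80,000. Budget two mice for six wells.

It sounds suffocating, but the oxygen used during each reading is replenished before the next, so you needn't glue anything down. After 12 minutes of equilibration, run cycles of two minutes mixing, one waiting and three measuring. Drop the first two and average the next four. Expect a steady baseline for around 50 minutes. This density isn't a proven optimum across strains, so inspect your raw oxygen trace, and mix longer or load less if it doesn't fully recover.

Afterwards, mix each well and count a 10 µl sample. **Divide OCR and ECAR by (sperm per µl × 2 µl).** Using everything in the well would make your answers about 100 times too small. Watch for settling, which biases them upward.

For filming, use wells without metabolic drugs and compare against an aliquot kept for the same time, since nobody should assume motility survives the run unchanged.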